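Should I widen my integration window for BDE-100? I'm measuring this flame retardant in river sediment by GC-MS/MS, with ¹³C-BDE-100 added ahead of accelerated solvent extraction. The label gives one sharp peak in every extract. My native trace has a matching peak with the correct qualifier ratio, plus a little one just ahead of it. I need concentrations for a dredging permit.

Keep your window, and quantify from the matching native peak divided by the labeled peak, using your normal calibration. Including an earlier peak is appropriate for the similarly named 6'-OH-BDE 100 in LC-MS/MS. There, analyte and label both convert to another OH-pentaBDE, particularly during accelerated solvent extraction, so you total both peaks in each channel. You are measuring plain BDE-100, a different compound, and your extracted label shows no companion peak. The small signal is therefore something else, and counting it would bias your permit figures upward.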